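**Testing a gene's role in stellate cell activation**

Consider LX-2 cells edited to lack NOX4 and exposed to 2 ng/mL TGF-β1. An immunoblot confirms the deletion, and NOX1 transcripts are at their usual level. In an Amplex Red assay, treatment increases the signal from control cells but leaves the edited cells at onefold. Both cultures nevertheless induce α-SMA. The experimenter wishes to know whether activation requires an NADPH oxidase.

Fold change conceals the baseline. Cells lacking NOX4 may make extra H₂O₂ at rest through NOX1, with no change in its expression but more of its partner p22phox. First calculate rate = H₂O₂/(mg protein × hours) and compare all four conditions directly. High, unresponsive output points to another source. Next, immunoblot p22phox and the other partner subunits. Finally, deplete NOX1 with siRNA in the edited cells, requiring both peroxide and α-SMA induction to drop. Published results are mixed, so verify compensation in each cell system before assuming it.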